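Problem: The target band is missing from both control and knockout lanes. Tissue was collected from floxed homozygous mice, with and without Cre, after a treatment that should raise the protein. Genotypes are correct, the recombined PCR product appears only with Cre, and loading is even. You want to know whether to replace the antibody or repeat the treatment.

Such blots arise when the assay fails or when the insertion itself disables the gene, which genotyping cannot reveal. For example, Atf4 allele MGI:4360510 reportedly acts as a null without Cre because its cassette disrupts the first splice donor, although evidence is limited.

Rerun the blot with treated wild-type littermates and an independent marker of stimulation, and sequence the insertion junctions. If wild types are also blank, troubleshoot the assay. If only wild types show the band, your controls are already deficient. Switch to a validated allele or targeted knockdown.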